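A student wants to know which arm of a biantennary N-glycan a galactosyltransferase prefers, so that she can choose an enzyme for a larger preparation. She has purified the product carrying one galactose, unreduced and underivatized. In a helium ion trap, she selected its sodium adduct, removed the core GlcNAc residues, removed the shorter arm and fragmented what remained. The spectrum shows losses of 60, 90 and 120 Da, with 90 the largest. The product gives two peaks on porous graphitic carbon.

**1. What must she establish before naming the preferred arm?**

She must confirm that the selected fragment has the branching mannose at its reducing end and carries only the longer arm. Cross-ring cleavage occurs mainly at the reducing sugar, and a residue that is still branched shows little of these losses. Above all, she must record which cleavage came last. Here it was removal of the shorter arm. If that was the 3-arm, even a pure product extended on the 6-arm will have 90 as its largest loss. Reading the tallest peak as 1→3 would reverse the enzyme's preference.

**2. How should she interpret the intensities?**

She should divide the intensity of the 90 Da loss by that of the 60 Da loss and use the reference for her route.

| Longer arm and route | Losses of 60, 90 and 120 Da | 90/60 |
|---|---|---|
| 1→6, core removed last | 5 : 3.5±1 : 1±0.5 | About 0.7 |
| 1→6, 3-arm removed last | 4 : 6±1 : 1±0.5 | About 1.5 |
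| 1→3 | 90 at least five times each other loss | At least 5 |

She should then return to the intact glycan and remove the shorter arm first and the core last. A shift from about 4:6:1 to 5:3.5:1 supports extension of the 6-arm. These empirical ratios come from one instrument, with thin evidence for the route effect, so she should verify them with a known glycan on her trap.

**3. Did the enzyme make both products?**

She should suspect so if the 90 Da loss exceeds her route's range without reaching fivefold dominance. Subtracting the ordinary 1→6 pattern from a 4:6:1 spectrum would invent a 1→3 component of roughly 30% of the cross-ring signal. To interpret the two chromatographic peaks, she should collect each, leave them for six hours at room temperature and reinject. Anomers of one isomer each regenerate the same pair. She can report a main product, but the spectral tolerances cannot establish that the enzyme is completely selective.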